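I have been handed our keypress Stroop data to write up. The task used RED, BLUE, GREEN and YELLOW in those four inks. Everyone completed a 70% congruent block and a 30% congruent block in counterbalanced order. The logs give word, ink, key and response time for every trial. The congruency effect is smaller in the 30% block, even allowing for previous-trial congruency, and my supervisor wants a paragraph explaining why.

With only four words, each keeps returning, usually after a few intervening trials. It can retrieve the response last made to it, which helps if that key is needed again. Our previous-trial adjustment misses most of this history.

Matches have probability p on congruent trials and (1 − p)/3 on incongruent ones, where p is the congruent proportion. The gap is 0.60 in one block and about 0.07 in the other. Roughly half of any matching benefit will therefore appear as a block interaction, which could be our entire effect.

I will work in this order.

1. Before excluding anything, I will locate each word's latest earlier occurrence within participant and block, at any lag and in any ink.
2. I will set `match` to +0.5 if the response then equals the one required now, and −0.5 otherwise.
3. I will code congruency as ±0.5 for that occurrence (`last_cong`), the previous trial (`prev_cong`) and the current trial (`cong`).
4. I will drop each word's first appearance per block, plus trials with a current, previous-trial or last-occurrence error.
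5. If block position moderates the interaction, I will analyse first blocks separately to avoid carryover.
6. I will fit a multilevel response-time model with `cong * block_type`. On identical trials, I will separately add `cong * prev_cong`, `match` and `cong * last_cong`, tracking the block interaction and its confidence interval. Adding `match` should remove about 0.53 times the matching benefit.
7. I will fit `match` alongside `cong * last_cong`, which represents retrieved control states, then drop each and compare fit. They cannot be fully separated, because two congruent occurrences always share a response.

If the interaction disappears, I will write that retrieving the latest episode suffices, without ruling out control in designs with unbiased items. Any remainder could be control or contingency learning. Other labs report mixed results, so I need these fits before drafting anything.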